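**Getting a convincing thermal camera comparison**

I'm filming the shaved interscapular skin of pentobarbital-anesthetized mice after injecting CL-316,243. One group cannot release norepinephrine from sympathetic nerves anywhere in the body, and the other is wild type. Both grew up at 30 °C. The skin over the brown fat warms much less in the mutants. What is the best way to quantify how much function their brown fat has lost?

**Accepted answer:** Most people would first subtract the temperature of a reference skin patch and add an anesthetized saline group. Neither fixes the main problem. Making heat requires oxygen delivery, which pentobarbital depresses and your mutants probably cannot restore. Their fat could be normal yet stay cool, whichever instrument watches it. This explanation is tentative, so test it by removing the anesthetic.

Film freely moving mice, and make simultaneous calorimetry your primary readout, because skin temperature also depends on blood flow. House them singly at 33 °C for about 90 minutes, then inject saline to see how each reacts to being handled. Allow everyone the same recovery time before giving 1 mg/kg CL under the skin. Follow them for three hours, and subtract settled baseline expenditure from the plateau, omitting injection spikes. Account for sex, body mass and movement.

Next, take circulation out of the question. Record oxygen use in collagenase-digested brown fat at baseline and after sequential CL (1.25 µM), oligomycin (1 µM) and FCCP (10 µM). If respiration, depot weight, UCP1 and respiratory chain proteins match controls, any remaining deficit probably originates elsewhere.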